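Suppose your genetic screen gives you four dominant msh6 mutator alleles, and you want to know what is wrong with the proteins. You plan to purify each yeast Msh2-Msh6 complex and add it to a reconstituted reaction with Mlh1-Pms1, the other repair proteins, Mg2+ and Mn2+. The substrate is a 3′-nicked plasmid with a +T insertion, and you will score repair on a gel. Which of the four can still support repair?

Run every mutant beside wild type at both 100 and 140 mM KCl. Those figures are totals, so count what the protein stocks and dilutions bring in, and match the tubes. At each concentration, measure repair against a background lacking Mlh1-Pms1, and measure nicking by denaturing gel and Southern blot.

You need both concentrations because Msh2-Msh6-S1036P repairs fully at 100 mM but falters at 140 mM, where wild type carries on. At 100 mM it even passes the control showing that repair needs active Mlh1-Pms1. It is the only known example, so your four could go either way.

Why should 40 mM matter? S1036P activates the Mlh1-Pms1 endonuclease very poorly at the higher salt, and lowering the salt restores activation. Exactly which molecular interaction gives way is still an open question.

So, if your mutant alone drops at 140 mM, report a salt-sensitive defect. If wild type drops as well, try an intermediate concentration. If the mutant keeps pace in both assays at both concentrations, call it proficient under those conditions and give the total KCl.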